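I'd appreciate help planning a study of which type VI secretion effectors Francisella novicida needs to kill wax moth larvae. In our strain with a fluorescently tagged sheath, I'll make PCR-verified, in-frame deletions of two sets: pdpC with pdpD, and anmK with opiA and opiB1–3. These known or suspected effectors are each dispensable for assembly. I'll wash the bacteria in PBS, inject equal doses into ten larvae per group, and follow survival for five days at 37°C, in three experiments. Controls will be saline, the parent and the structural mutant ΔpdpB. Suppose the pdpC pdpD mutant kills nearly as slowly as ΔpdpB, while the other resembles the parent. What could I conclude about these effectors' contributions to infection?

I first wonder whether removing pdpC and pdpD together could cripple the apparatus, since that would also resemble ΔpdpB. It would take a severe defect from two deletions that are individually tolerated. Some type VI systems need a minimum of cargo to assemble, but this mutant retains its other effectors, and in-frame deletions make polarity unlikely. I consider the risk small, and comparing sheath assembly and contraction with the parent is an easy check in your tagged strain.

I also think about masking. With PdpC and PdpD still present, a smaller or redundant contribution from the other set could leave survival unchanged. That limits the wording, but doesn't alter which set is required.

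So, with healthy saline controls, I would conclude that PdpC, PdpD or both are needed for most of the secretion-dependent acceleration of killing, and that the remaining effectors cannot substitute for them. AnmK, OpiA and OpiB1–3 are collectively dispensable at this dose and temperature, although they may still be active during infection. Single deletions and complementation would separate PdpC from PdpD. I wouldn't claim that the pair is sufficient, and I would read the residual killing by ΔpdpB as independent of this secretion system.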